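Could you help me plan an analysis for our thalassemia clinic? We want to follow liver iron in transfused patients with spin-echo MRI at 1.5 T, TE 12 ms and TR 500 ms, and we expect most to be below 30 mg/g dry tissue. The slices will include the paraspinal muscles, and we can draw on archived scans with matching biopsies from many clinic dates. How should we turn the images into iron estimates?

Let your archive choose between two measures: the liver/muscle ratio and liver signal alone. The ratio is conventional because it cancels arbitrary scaling, but it can cost precision. In iron-loaded minipigs, on one 1.5 T scanner at least, it fits biopsy iron worse at TE 12 ms, TR 300–1000 ms and up to 34 mg/g, although it is slightly better at TR 1200 ms. Either measure could win in patients.

1. On one slice per scan, place 10 × 10 mm regions in homogeneous liver and paraspinal muscle, clear of vessels and artifacts.
2. Set aside every scan from one patient.
3. With the rest, regress ln(biopsy iron) on mean liver signal, and separately on the ratio.
4. Predict the omitted patient's values, repeat for everyone, and compare the errors.
5. Plot both tissues' signals by date to see whether they rise and fall together.

If liver alone predicts better and scaling is steady, adopt it for that scanner, coil and gain, and track drift with a phantom. If the ratio ties or wins, or the tissues shift together, build the clinic's calibration on the ratio.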